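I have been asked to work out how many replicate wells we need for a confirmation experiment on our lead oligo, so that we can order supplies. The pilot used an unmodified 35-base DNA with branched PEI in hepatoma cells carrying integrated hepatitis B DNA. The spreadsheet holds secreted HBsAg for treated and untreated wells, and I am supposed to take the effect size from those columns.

Branched PEI carrying short unmodified DNA can lower HBsAg by about half whatever the sequence, sparing viability and HBeAg. My pilot effect may therefore be inflated, leaving the confirmation underpowered. That estimate is too thinly supported to subtract, and separate ingredients or plasmid complexes would miss the background. I will first repeat the pilot with a non-targeting complex matched in length, strandedness, backbone, dose and PEI ratio, ideally adding another carrier. Then I will size the experiment using 1 − targeting/control and those wells' variability.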